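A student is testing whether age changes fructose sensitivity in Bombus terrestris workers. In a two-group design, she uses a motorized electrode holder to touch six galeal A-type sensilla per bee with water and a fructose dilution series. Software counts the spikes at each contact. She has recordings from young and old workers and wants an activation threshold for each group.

**1. Which recordings should she analyze?**

She should use sensilla 1–3, numbered from the tip, in every bee. Sensilla 4–6 produce more water spikes, which software cannot separate from the main sugar neuron's.

**2. Why won't blank subtraction or a position covariate suffice?**

Both assume a constant background. Solutes suppress water firing, so lost water spikes mask gained sugar spikes, potentially inflating either group's threshold.

**3. What should she verify first?**

Because the pattern is sparsely documented, she should compare water responses across positions at both ages before examining fructose responses.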